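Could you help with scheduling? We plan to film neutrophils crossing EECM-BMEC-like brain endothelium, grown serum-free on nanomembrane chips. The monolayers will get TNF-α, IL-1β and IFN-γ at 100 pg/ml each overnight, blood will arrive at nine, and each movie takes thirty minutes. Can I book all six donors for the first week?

Your bookings rely on the preparation surviving its pretreatment. When an exposure is too strong, everything recorded afterwards describes a damaged system. Neuroscientists meet this when silencing inhibitory neurons with light: overdoing it can leave the cortex lastingly abnormal, possibly hiding the function they meant to test.

Your movies could likewise show neutrophils wandering over holes, which may erase chemokine gradients, and you would call that trafficking across inflamed endothelium.

Although 100 pg/ml sounds mild beside the customary ng/ml, these cultures lose cells at 50 to 100, and most barriers fail at 25. Nobody knows why. Spend the first week titrating upward from 1 pg/ml each, checking the entire live membrane by phase contrast and measuring lucifer yellow passage. Book the donors once you have activation with full coverage, which you should expect near 10 pg/ml.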